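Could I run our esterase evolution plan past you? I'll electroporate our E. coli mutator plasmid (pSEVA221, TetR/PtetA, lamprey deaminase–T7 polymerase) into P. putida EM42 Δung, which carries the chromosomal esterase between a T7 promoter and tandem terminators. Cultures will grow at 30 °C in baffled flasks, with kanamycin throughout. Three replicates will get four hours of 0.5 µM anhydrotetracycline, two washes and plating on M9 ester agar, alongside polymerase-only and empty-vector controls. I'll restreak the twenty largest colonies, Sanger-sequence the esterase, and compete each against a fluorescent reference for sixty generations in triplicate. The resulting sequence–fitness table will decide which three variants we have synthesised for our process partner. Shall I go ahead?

Moving the plasmid between species should not prevent its maintenance, since pSEVA221 has a broad-host-range origin. Deleting ung helps deaminated bases persist as mutations, and the tandem terminators should limit damage downstream of the esterase.

What happens after the washes is less secure. The cell loses the inducer but keeps the mutator, because kanamycin selects for it throughout. Repression that is tight in E. coli cannot be assumed to be tight in P. putida, where results are mixed: some Tet cassettes leak badly, while others regulate well. Any leaked fusion protein returns to the esterase and can deaminate it again, with uracil repair disabled. This can continue through colony growth, restreaking and sixty generations of competition. Sanger sequencing would record the majority sequence at one moment, while fitness would belong to a changing mixture of descendants.

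Selection may make this worse. The esterase sits behind a T7 promoter, so the enzyme that transcribes it also mutates it. On ester agar without inducer, the largest colonies may be those with the leakiest repression, giving both more esterase and more mutation. If repression is instead tight, even good variants may barely grow. The polymerase-only and empty-vector controls reveal background growth, but cannot show that a chosen clone stays genetically stable or owes its advantage to its sequence. Simply curing the plasmid would stop the mutagenesis, but would also remove the polymerase needed for expression.

I am fairly confident that the table risks crediting fitness to the wrong sequences, although the amount of leak is unknown. Keep the mutagenesis and colony selection, with two changes before ranking. First, move each candidate allele into a fresh host carrying the polymerase-only plasmid, and compete these strains under identical induction against a matched reference. Second, sequence the esterase at the start and end of the competitions to confirm that the named variant is the one measured. Choose the three variants from that table.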